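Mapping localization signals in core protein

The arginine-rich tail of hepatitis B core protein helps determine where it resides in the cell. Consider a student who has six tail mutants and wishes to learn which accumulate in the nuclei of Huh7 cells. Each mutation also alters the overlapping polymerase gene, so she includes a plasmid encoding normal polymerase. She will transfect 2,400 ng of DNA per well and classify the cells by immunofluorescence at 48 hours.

Generous complementation would work against her, because added polymerase tends to hold core in the cytoplasm and weaken nuclear phenotypes. The polymerase-to-core plasmid mass ratio should start below 1:5, an approximate guide drawn from limited experience. Polymerase therefore makes up less than one-sixth of total DNA, and 300 ng with 2,100 ng of core plasmid is suitable throughout.

Wild-type core can itself be nuclear, particularly early or at low expression. She should establish its pattern across doses and times, compare mutants under matched dose, timing and antibody, and verify comparable expression by immunoblotting.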